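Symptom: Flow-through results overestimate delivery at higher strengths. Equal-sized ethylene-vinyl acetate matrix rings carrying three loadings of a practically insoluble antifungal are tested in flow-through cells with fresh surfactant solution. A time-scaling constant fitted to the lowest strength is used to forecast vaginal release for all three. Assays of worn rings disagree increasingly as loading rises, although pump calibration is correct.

Fresh surfactant keeps dissolving drug, whereas the scant vaginal fluid may saturate despite absorption, capping delivery above some loading. Retest in a closed vessel of plain buffer, where coinciding curves are a warning. Because this mechanism is inferred, verify that two worn strengths lose similar masses.

Then abandon the shared constant. Fit each flow-through curve with a burst plus two exponentials, fix the amounts, and divide both rates by whatever factor reproduces that strength's initial minus residual content. Expect larger factors at higher loadings, and only interpolate between them.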